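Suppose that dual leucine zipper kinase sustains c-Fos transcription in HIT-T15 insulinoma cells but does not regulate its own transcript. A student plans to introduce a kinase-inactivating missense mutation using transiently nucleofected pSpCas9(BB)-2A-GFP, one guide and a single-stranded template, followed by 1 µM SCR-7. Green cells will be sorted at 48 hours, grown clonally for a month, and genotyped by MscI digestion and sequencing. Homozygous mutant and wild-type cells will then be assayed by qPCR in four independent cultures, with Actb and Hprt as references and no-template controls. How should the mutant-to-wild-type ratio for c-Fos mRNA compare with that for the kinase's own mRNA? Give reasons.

The mutant line descends from a single cell exposed to Cas9, so any off-target mutation in that cell would be shared by all four cultures and missed by genotyping the intended site. Could that change the comparison? The guide would need a close match beside a suitable PAM, that site would have to be cut during the few days of Cas9 expression, and the resulting lesion would have to alter c-Fos regulation substantially. Close matches are few for a reasonably chosen guide, and most lie in intronic or intergenic DNA, where small indels usually do nothing. A hit that happened to cancel the loss of kinase activity is too unlikely to change the prediction.

The intended edit affects the two transcripts differently. A missense substitution disables the enzyme while leaving its promoter and reading frame intact. It creates no premature stop codon to trigger nonsense-mediated decay, and the kinase does not regulate its own transcript, so that mRNA should remain at its usual level. In contrast, c-Fos transcription loses a sustaining signal, and its short-lived mRNA settles at a lower level, although other inputs will probably maintain some expression.

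After normalisation to Actb and Hprt, the mutant-to-wild-type ratio should therefore be below 1 for c-Fos and close to 1 for the kinase. The c-Fos ratio is the smaller of the two.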